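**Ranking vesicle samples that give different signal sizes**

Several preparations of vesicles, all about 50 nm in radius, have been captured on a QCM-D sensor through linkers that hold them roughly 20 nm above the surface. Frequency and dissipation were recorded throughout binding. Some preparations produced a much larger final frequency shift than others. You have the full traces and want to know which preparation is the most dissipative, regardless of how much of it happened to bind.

The customary approach is to plot ΔD/|Δf| against |Δf| and extend a straight line to zero, but for tethered particles that intercept depends on the range fitted. The particles interact through the liquid even when far apart, so ΔD grows roughly as coverage^0.85 while |Δf| stays proportional to coverage. The ratio drifts as |Δf|^−0.15 and reaches no plateau at any measurable coverage. A sample that binds twice as much looks about 10% less dissipative by endpoint ratio, and whole-trace intercepts are nearly as biased.

**Remedy:** Compare the prefactor a in ΔD = a|Δf|^0.85.

1. Confirm that all runs share the same overtone, frequency normalization, buffer and tether.
2. Zero both signals just before binding, since an offset distorts a power law.
3. Plot log ΔD against log |Δf| from where both clearly exceed noise and drift up to the plateau. Bin the points so that the plateau does not dominate.
4. Fit each slope β freely. Expect about 0.85, or 0.8 for radii near 15 nm.
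5. Fix one exponent for every sample, using 0.85 unless the data support another shared value. Calculate ln a as the mean of ln ΔD − β ln |Δf|.
6. Check that ΔD/|Δf|^β is flat and that a is unchanged over a window common to all samples. If the exponents differ, compare ΔD at equal |Δf| instead.
7. Report a with its exponent, units and range.

A larger a means more dissipation at equal frequency shift. Match size, tether length and medium before attributing it to softness.

**Scope:** Support is strongest for radii of 25–100 nm near 35 MHz, area coverages of about 0.03–0.5 and gaps above roughly 10 nm. Verify the slope elsewhere. Keep linear extrapolation for directly adsorbed particles at low coverage.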